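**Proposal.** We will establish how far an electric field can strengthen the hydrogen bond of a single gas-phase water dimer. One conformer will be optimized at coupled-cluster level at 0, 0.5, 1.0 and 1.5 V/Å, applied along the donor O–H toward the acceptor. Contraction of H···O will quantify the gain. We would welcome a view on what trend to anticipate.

**Review.** Reviewers often object that dimers don't represent liquids, but your claim concerns only the gas phase.

The outcome measure, however, is geometric, while the claim is energetic. Redistributing charge can bind two objects more firmly without bringing them appreciably closer, so an unchanged spacing needn't mean an unchanged attraction.

That is how this dimer behaves across your range. Anticipate almost no contraction, despite clear strengthening above about 0.5 V/Å. As drafted, the project would deliver a false negative.

Please define strength as binding energy: the summed energies of the monomers, each optimized with its dipole aligned in the same field, minus the dimer energy, all from CCSD(T) at the basis set limit. Offer the donor O–H red shift as secondary evidence. Then predict that both will grow at 1.0 and 1.5 V/Å, and state in advance that at 0.5 V/Å, where a red shift accompanies marginal weakening, the energy takes precedence.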